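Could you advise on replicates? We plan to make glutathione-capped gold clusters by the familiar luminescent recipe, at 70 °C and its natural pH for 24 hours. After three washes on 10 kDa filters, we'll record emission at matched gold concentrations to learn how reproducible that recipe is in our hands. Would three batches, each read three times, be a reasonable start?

Leftover reagents are the usual worry, but your three washes deal with those.

I paused instead over your adopting a recipe unchanged. Conditions chosen to favour one property can leave another far below its potential, with nothing odd in the routine measurements. That takes a change of purpose, though, and you have none. You're measuring the light from a recipe developed to give light, and altering it would defeat your question.

Had you wanted peroxidase mimics, the natural pH of about 2 would cost you dearly, since clusters grown at pH 10 oxidise tetramethylbenzidine roughly 30 times faster in an acidic assay. Catalysis doesn't enter your measurement, so keep the recipe as written. Make the three batches on separate days, average the readings within each, and report the spread between batches with n = 3.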